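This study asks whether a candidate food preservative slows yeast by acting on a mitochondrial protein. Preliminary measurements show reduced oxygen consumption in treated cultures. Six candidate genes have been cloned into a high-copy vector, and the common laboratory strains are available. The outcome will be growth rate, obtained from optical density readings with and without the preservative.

Most investigators would start with the strain whose mitochondria are healthiest, but its reserves could conceal any benefit of extra target protein. We will first test our likeliest candidate in both Hap1-defective BY4741 and Hap1-proficient W303, because the advantage of a mild defect rests only on ferredoxin under copper. Protection will be calculated as ln(2)/doubling time minus the matching empty-vector rate, and the host showing it will be screened. Antioxidant-deficient hosts are excluded because they can cancel or invert protection. Important negatives will be retested using partial loss-of-function alleles at a minimally inhibitory dose.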